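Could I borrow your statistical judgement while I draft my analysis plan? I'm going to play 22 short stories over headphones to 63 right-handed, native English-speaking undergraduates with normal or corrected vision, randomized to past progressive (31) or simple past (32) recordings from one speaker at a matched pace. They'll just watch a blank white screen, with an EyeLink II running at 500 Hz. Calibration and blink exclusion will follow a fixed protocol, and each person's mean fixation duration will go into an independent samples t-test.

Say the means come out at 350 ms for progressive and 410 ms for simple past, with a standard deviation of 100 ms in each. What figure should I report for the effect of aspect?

The difference is 60 ms, and with a pooled standard deviation of 100 ms that makes Cohen's d 0.60. The standard error is 100 times the square root of (1/31 + 1/32), or about 25.2 ms, which gives t = 2.38 on 61 degrees of freedom.

People do differ in their habitual fixation durations, and each hears only one version, so could the progressive group simply have drawn the short fixators? Random assignment means that any such imbalance is down to chance, and that chance is exactly what the test allows for. Those individual differences are already in your 100 ms standard deviation, and hence in the confidence interval. They limit precision without biasing the estimate, so there's nothing to subtract. With a critical t of about 2.00, the margin is roughly 50 ms either way.

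I'd report that progressive aspect shortened mean fixation duration by 60 ms relative to simple past (350 versus 410 ms), 95% CI 10 to 110 ms, t(61) = 2.38, p = .02, d = 0.60.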